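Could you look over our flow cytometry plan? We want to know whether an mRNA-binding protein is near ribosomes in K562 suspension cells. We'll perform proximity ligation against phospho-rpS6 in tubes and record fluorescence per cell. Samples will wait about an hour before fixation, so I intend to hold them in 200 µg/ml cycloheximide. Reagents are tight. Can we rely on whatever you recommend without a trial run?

Stagger your harvests and remove that hour in drug. It sharply lowers the phospho-rpS6 ligation signal of one overexpressed, tagged RNA-binding protein in HeLa cells. Emetine also lowers the signal, so don't substitute it. A cytometer reads the same ligation products as a microscope, and you could mistake a weakened signal for no association.

Prepare a drug-free sample and a background control. If you need stabilization, also prepare cells given 100 µg/ml cycloheximide for 15 minutes and fixed promptly. Compare their fluorescence per cell with the drug-free sample at identical instrument settings.

You can adopt those controls without a trial. The same goes for the rule that dimmer cells don't establish release until you have measured both antibody targets and checked ribosome association on a sucrose gradient.

You can't assume that the mild treatment transfers. It preserves the HeLa signal, but isn't known to improve it, and your protein and cells need their own comparison. Build that into the first real run. Keep the drug if the signals match, and otherwise go without it.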